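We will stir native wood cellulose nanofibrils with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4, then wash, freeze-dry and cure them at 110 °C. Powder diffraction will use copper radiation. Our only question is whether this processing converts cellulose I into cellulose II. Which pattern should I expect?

Rinsing ahead of fixation can strip a surface treatment, which undermines any conclusion that depends on the coating being there. Your fibrils may well lose nearly all their silane, probably because it condenses too slowly at pH 4. Someone needing retained charge would react for a day at pH 8.

Your answer, however, is the same with or without a coating. Conversion to cellulose II ordinarily requires dissolution or swelling in concentrated alkali. Your bath and mild cure provide neither, and surface silane does not repack the crystal interior.

Run the samples as planned and expect cellulose I, with overlapping reflections around 15–16.5° and the main peak near 22.5° in 2θ.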